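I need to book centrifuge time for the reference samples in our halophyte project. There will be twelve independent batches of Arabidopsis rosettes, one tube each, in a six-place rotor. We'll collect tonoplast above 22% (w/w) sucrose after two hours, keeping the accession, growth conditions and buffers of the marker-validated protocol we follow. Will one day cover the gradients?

Your timetable depends on a ready-made cutoff, and cutoffs can fail when carried to material unlike that on which they were set. In a halophyte project that comes readily to mind: Salicornia bigelovii shoot tonoplast bands at an estimated 26–31% sucrose, so a 22% step loses most of it. But the failure requires a change of material, and these batches are Arabidopsis, prepared just as they were for validation. The light cut applies.

One day is enough. Book two runs of six tubes, allowing about six hours with loading and braking, plus time to pellet the microsomes beforehand. Keep everything cold and collect the band above 22% as usual.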